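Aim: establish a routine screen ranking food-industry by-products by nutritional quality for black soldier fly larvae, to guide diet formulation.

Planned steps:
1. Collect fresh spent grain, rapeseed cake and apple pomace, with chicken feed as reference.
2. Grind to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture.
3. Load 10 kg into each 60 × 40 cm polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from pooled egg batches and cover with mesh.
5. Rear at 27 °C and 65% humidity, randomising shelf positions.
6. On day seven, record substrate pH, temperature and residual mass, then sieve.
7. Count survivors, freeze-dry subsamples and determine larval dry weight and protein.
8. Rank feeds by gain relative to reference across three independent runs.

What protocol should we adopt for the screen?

For this ranking to guide formulation, growth differences need to reflect nutrition, so we should ask what else changes when we swap feeds.

Food supply looks adequate, since each box holds 3 kg of dry matter, or 0.3 g per larva. Grinding and wetting rapeseed cake may release defensive compounds, and pomace is acidic, but those properties would also matter in a real diet. Polypropylene should be harmless, and freeze-drying removes differences in larval water content.

The feed is also the larvae's bedding, however, and ten kilograms of it containing ten thousand larvae and active microbes generates heat. As a rough estimate, respiring half a kilogram of dry matter over a week releases more than ten watts on average, with a higher peak. A readily digested diet could therefore run many degrees above the room while a poor one stays cool. Moderate warming would exaggerate its advantage, whereas overheating could reverse the ranking. Randomising shelves cannot remove heat that follows the diet, and a reading on day seven may miss the peak entirely. Independent runs would simply reproduce the bias.

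Water has a second role too. At 70% moisture, fibrous spent grain may remain open and airy while rapeseed cake or chicken feed becomes a paste. Larvae in a poorly aerated mixture could feed less despite excellent nutrients. That is plausible, but 70% is a workable level for many feeds, and a shallow layer would ease the aeration problem without our adjusting each recipe separately.

I would keep the diets and measurements and make two changes. First, scale down to small, well-spaced containers holding roughly 200 g of feed and 200 larvae in a layer about two centimetres deep, preserving the ration while letting heat escape. Second, log substrate temperature throughout, accepting a nutritional ranking only when diets stay within roughly two degrees of each other. I am fairly confident that self-heating risks confounding the original screen, though less sure that it would reorder these particular feeds.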